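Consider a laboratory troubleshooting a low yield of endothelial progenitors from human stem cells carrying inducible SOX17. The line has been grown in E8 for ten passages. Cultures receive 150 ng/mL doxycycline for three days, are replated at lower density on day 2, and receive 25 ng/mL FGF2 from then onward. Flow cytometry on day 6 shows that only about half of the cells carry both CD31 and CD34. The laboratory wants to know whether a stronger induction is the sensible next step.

Raise doxycycline to at least 500 ng/mL and extend the exposure to at least four to five days. Lower doses and shorter exposures both reduce conversion, and this protocol falls short on both counts.

Incomplete conversion sometimes has an earlier source. When stem cells have been expanded in an albumin-containing medium such as mTeSR1, purity may level off despite adequate induction, and several passages in albumin-free E8 should be tried before doses are increased. These cultures have spent ten passages in E8, so that explanation does not apply. The straightforward diagnosis of insufficient induction stands.

The remaining steps can stay as they are. Replating on day 2 supports conversion, and the benefit of FGF2 levels off near the 25 ng/mL already in use. Run the revised induction with controls that omit doxycycline or FGF2. Between days 5 and 8, stain for CD31 together with CD34, measure VE-cadherin, and select the harvest day accordingly. CD31 must remain in the panel because the other two markers can be present on incompletely converted cells.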